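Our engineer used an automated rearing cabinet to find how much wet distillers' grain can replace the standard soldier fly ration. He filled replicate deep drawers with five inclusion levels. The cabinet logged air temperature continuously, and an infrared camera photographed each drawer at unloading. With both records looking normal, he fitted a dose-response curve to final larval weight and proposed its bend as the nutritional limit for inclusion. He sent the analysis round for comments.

Neither instrument measured the inside of the feed while the larvae were growing. The air sensor describes the cabinet, and the camera sees a surface on the last day. Changing the blend can change when and how strongly it self-heats, so drawer interiors may stand some 20 °C apart, or more, before converging. The inclusion series could therefore be a temperature series too.

He should repeat it with a logging probe buried centrally in each drawer from the first hour. Daily sample weights, pH, edge readings and notes on larval position will help him interpret the traces. He can then compare peak height, timing and hours above several thresholds, and test inclusion level by time with drawers as the repeated units.

Should the traces differ, the bend describes these blends in these drawers and cannot yet be called a nutritional limit. How much weight heating costs is not established. He can find out by running every level with and without cooling at constant ration, moisture and density, confirming matching cooled traces, and seeing whether the decline flattens.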